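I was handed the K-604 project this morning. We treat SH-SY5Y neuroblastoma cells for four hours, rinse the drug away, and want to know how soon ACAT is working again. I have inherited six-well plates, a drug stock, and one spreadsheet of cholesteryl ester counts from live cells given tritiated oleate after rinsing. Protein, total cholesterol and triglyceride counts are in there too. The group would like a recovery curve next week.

What sets those counts? They depend on how much enzyme is free and how much cholesterol it can reach, and the drug changes both. Cholesterol gathers around blocked ACAT, so I should expect a surge above vehicle after rinsing, and recovery will look too fast.

Could the other columns rescue this? No, because the buildup is local and total cholesterol may not move at all. Protein and triglyceride labeling cannot track it either. Even a treatment of a few minutes can cause the surge. I need to take the enzyme out of its membrane and give every sample the same cholesterol excess.

I will rinse drug and vehicle wells identically, taking triplicates before rinsing and at 15, 30, 60, 90 and 120 minutes. Each well gets 75 µL of lysis buffer (50 mM Tris, 1 mM EDTA, 1 M KCl, 2.5% CHAPS, protease inhibitors), and I will save some lysate for protein.

Next I will vortex 10 µL into 100 µL of mixed micelles made with 11.1 mM phosphatidylcholine, 1.8 mM cholesterol and 9.3 mM taurocholate. The tubes sit on ice for five minutes, receive about 10 nmol radiolabeled oleoyl-CoA on albumin, and shake at 37°C for exactly ten minutes. I will stop them with 2:1 chloroform:methanol plus 50 µg cholesteryl oleate carrier, run the extracts on TLC in petroleum ether:diethyl ether:acetic acid (90:10:1), and count the ester band.

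My activity is (sample dpm − blank dpm) ÷ (dpm per pmol × minutes × mg protein assayed), plotted as a percentage of vehicle at the same time.

Won't detergent and dilution erase the inhibition? K-604 inhibition survives them, but I will confirm that with a dose series on unrinsed cells, and check linearity with time and protein. Roughly an hour is my guess for recovery, though timing may not transfer between lines. If this curve overshoots, I will look at cholesterol saturation and ACAT abundance.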